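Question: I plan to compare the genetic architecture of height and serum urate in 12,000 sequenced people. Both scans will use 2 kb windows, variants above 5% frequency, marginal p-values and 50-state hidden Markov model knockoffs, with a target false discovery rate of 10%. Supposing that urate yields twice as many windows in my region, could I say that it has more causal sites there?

Best answer: Look at what your two counts are made of. Each candidate is tested alone, among correlated neighbours, and must beat a synthetic copy. Testing things alone lets bystanders inherit a neighbour's effect. Wherever copies are more loosely tied to those neighbours than the originals are, bystanders have an advantage that the error estimate misses.

Your bystanders are null windows linked to causal variants, and your knockoffs probably reproduce too little of that linkage. Both lists could be padded, and not necessarily equally. One strong urate variant might bring along many null windows, which you would mistake for additional causal sites.

Hidden Markov model knockoffs paired with marginal p-values can overshoot the stated rate, and neither 50 states nor your frequency cutoff prevents it. There is no general correction factor. Sequential regression knockoffs stay on target under comparable simulated conditions, so I would switch to those. After clustering tightly linked variants, predict each dosage from nearby correlated variants outside its cluster and the knockoffs already made for them, then add shuffled residuals. Make five sets jointly.

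Even calibrated counts reflect power, so urate could yield more windows simply by having larger effects. Before trusting either list, test that generator with your actual score on hundreds of traits simulated from your genotypes. Include both a few strong effects and many weak ones, and require the average false fraction to stay within 10% under each architecture.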